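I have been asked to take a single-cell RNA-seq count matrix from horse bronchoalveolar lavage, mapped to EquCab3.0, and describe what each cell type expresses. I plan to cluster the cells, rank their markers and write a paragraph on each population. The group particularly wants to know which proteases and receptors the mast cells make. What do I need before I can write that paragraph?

I should check which protein the entry labelled RET encodes before interpreting the mast cell markers. With at least one EquCab3.0 annotation, RET is a leading marker of lavage mast cells, and it is probably a misnamed tryptase. TPSAB1 and TPSB2 are reportedly missing under those names, so by copying symbols I could give these cells a receptor kinase and deny them tryptase.

I will find the cluster by MS4A2 and FCER1A and look for RET in its top 25 genes by log2 fold change. Above all, I need the exact annotation that built this matrix, since I don't know which releases carry the label. There I will look up all three symbols and align the RET protein with human tryptases NP_003285.2 and NP_077078.5.

A kinase of about 1,100 residues keeps its name, and I would then search the reference with the human sequences for tryptase. If I get a close match of about 275 residues, with the His-Asp-Ser triad and counts in my mast cells, I will write "tryptase (annotated as RET)" and correct the downstream mappings.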